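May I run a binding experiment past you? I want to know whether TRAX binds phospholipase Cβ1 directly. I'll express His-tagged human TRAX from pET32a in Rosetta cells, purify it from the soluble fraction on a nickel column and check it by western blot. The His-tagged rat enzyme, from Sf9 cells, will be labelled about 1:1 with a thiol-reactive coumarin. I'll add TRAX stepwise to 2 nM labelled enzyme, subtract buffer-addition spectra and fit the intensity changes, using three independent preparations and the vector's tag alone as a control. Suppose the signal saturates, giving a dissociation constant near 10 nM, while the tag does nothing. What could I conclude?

Let's put the concentrations side by side. With 2 nM enzyme and a dissociation constant of 10 nM, half saturation uses 1 nM TRAX, so the midpoint falls at about 11 nM added. Depletion is only around 10%, and a quadratic fit handles it. We reach 90% saturation near 90 nM, so the titration can measure this affinity without merely counting sites. With a rough association rate of a million per molar per second, steps near the midpoint settle in a few minutes, which we can confirm by watching the signal level off.

Now we ask whether the bacterial TRAX is folded, since a western blot cannot tell us. If only half were competent, the true constant would be nearer 5 nM, and our conclusion would survive. To overturn it, misfolded protein would itself have to produce tight, saturable binding reproducibly in three preparations. Nonspecific sticking is usually weaker and less cleanly saturable, and we are using protein from the soluble fraction. Misfolding is thus an unlikely explanation, although an inactive fraction could shift the number.

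Could something else from the nickel column be responsible? A contaminant at 5 mole percent would supply only about 0.5 nM at the midpoint, less than the 1 nM of enzyme that must be occupied. It would need to be both abundant and very tight binding. The tag control, prepared the same way, also argues against common bacterial contaminants and against the thioredoxin tag itself, while the buffer additions account for dilution and background.

We can conclude that TRAX binds phospholipase Cβ1 directly in vitro, with an apparent dissociation constant near 10 nM for tagged human TRAX and the coumarin-labelled rat enzyme under these buffer conditions. The experiment does not establish the binding site, the stoichiometry, an effect on enzyme activity or an association in cells, but it answers the direct-binding question.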